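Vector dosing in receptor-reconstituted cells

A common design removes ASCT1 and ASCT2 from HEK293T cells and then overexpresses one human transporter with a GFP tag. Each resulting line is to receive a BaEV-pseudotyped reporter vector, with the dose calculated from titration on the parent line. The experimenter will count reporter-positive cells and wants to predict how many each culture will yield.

A quick calculation would overestimate the ASCT1 line's yield hundreds of times. Parental titres mainly reflect ASCT2, and human ASCT1 admits tail-truncated BaEV alpharetroviral vectors poorly in these cells. The gap's size with native ASCT1 elsewhere remains unsettled.

When delivery is the only aim, choose VSV-G, which needs no ASCT2. Otherwise, first expose target, parental and double-knockout cells at multiplicities of 0.1, 1 and 3, with mock and VSV-G controls. Count at least 100,000 cells each on day 3, and plan from the target's own background-subtracted positive fraction.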